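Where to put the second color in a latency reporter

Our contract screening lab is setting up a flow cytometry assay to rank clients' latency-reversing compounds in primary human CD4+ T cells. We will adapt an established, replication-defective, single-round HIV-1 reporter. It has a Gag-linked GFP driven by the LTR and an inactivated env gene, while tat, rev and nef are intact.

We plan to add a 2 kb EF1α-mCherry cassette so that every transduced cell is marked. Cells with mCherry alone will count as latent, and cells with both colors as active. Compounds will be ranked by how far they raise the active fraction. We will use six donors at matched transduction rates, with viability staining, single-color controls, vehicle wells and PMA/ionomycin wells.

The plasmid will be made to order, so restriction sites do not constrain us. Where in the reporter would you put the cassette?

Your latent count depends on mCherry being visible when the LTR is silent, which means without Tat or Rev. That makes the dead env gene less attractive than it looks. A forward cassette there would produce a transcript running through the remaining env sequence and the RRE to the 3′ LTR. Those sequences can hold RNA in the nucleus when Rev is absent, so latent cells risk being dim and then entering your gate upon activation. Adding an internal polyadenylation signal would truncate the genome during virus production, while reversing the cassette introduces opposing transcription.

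The active count needs the same scrutiny. Could the cassette keep GFP off in a cell that would otherwise express it? Your GFP depends on Tat for transcription and Rev for RNA export, and both proteins come from messages spliced across env. Adding a strong promoter and 2 kb to that intron could reduce those messages without touching a coding exon. The assay would then report artificial latency and understate what clients' compounds can do. Matching transduction would not help, because every well would share the defect.

I would place the cassette beyond the second tat and rev coding exons, replacing the start of nef and leaving the polypurine tract and 3′ LTR intact. Losing Nef may alter signaling in primary cells, but I would accept that to protect the two proteins your readout directly requires. Labs have had mixed results with cassette position, so check the finished reporter against its parent for spliced tat and rev RNA and for GFP induction by PMA/ionomycin before ranking compounds.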